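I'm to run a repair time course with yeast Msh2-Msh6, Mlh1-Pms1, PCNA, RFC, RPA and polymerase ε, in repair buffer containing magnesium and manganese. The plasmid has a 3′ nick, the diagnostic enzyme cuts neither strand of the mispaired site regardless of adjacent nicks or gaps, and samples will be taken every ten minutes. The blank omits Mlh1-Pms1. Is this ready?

I'll be calling fragments repaired because of where they run, and position can lump unlike things together. Dense synuclein clusters, for example, get counted as fibrils when both sink to the bottom of a sucrose gradient.

Could unrepaired DNA reach my product bands? It would need cuts in both strands. At a PstI site with an extra thymine, PstI supplies one and a nearby Mlh1-Pms1 nick supplies the other, imitating repair. My enzyme leaves both strands alone until the site is restored, so an Mlh1-Pms1 nick has no partner.

The plan is ready. I'll digest each sample, calculate percent cleaved, and subtract the blank as written.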